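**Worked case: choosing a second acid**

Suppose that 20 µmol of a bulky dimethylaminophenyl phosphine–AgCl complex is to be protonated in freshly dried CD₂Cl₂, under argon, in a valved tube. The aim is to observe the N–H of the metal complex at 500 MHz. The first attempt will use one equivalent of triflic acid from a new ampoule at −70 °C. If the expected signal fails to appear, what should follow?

Moisture is the customary suspect, but dried solvent, fresh acid and a closed tube make it a poor one here.

Consider instead that the target contains a labile bond, and that breaking it releases something insoluble. A solid withdraws from the equilibrium as it forms, so dissociation continues, especially if the reagent captures the other fragment. A counterion chosen to bind nothing offers no resistance.

In this case the solid is AgCl, and the liberated phosphorus takes the proton. Triflic acid gives this phosphonium salt even near −70 °C, inviting the false conclusion that the ammonium complex cannot be made. Changing to HBF₄ probably repeats the failure, although that is untested, and acetic acid does not protonate the complex.

The acid to try is HCl. Its coordinating anion looks like a drawback, yet is apparently what keeps silver on phosphorus. The product is best assigned, from computed NMR parameters, as a soluble ammonium/P–AgCl₂⁻ zwitterion.

Record reference spectra of a fresh sample at −70 °C. Add 5 µL of 4 M HCl in dioxane in a dry ice bath, transfer cold, and look for an N–H near 10 ppm. Do not discard a sample whose new ³¹P signal is featureless. Warm it to −60 °C and then −50 °C, where a broad Ag–P doublet of roughly 485 Hz emerges under proton decoupling. Go no warmer, because slow decomposition follows.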